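Dear student,

A plant microscopist would reasonably assume that making a leaf transparent can only reveal more fluorescent cells. Yet briefly fixed rice leaves can lose signal during clearing, possibly because too little fixative gets in. Some fluorescent proteins survive and others fade. More generally, one component's survival through a preparation says little about another's.

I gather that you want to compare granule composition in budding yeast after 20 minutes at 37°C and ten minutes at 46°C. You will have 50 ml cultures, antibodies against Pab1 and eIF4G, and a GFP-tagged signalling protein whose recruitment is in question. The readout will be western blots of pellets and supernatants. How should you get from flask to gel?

Any route involves taking cells apart before measuring what was together, and that tends to erase the most tenuous associations. Lysis is your clearing step, and Pab1 and eIF4G are your durable reporters. Both can pellet after mild heat while another protein in foci is lost, probably because it binds weakly. You might then wrongly report that it joins granules only at 46°C.

The leaf suggests stabilising first, but yeast needs its own recipe, so far tested only narrowly. When stress ends, harvest 25 ml directly. To the other 25 ml add 0.7 ml of 37% formaldehyde, giving 1%, and leave it in ice water for an hour. Quench with 0.1 M glycine and wash. Lyse both halves cold, clear at 2,000 × g, and pellet at 10,000 × g. Heat in sample buffer for 20 minutes at 95°C, and judge each half against unstressed cells handled the same way.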